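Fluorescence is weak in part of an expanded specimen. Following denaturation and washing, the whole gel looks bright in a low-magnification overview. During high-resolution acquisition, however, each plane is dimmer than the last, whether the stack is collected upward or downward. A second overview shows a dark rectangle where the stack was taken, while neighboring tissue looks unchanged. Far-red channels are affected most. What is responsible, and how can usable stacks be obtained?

This is photobleaching: the loss follows acquisition order and stays within the scanned area. Each exposure also bleaches planes above and below focus, and far-red cyanines such as Alexa Fluor 647 are particularly vulnerable.

- Start on a fresh region, navigating with a sturdier channel.
- Reduce laser power and averaging, sample no finer than Nyquist, and acquire far-red first.
- For the next specimen, use a more stable dye such as ATTO 647N or CF633.
- If fading persists, try a spinning disk, light sheet or oxygen-scavenging buffer. Buffer salts shrink the gel, so remeasure expansion.

Before committing, image one spare plane as many times as the stack has slices, aiming for under 10% loss. Bleach correction improves appearance but cannot recover lost signal.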